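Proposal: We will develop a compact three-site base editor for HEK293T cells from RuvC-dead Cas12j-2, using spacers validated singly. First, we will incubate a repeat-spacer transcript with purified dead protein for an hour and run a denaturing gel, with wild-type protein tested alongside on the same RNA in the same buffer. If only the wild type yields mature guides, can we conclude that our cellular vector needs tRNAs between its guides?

Review: A negative cleavage result usually prompts questions about the buffer or substrate, but the wild-type lane would answer them. My concern is that the measurement is made in one environment and the decision applies to another. Purification deliberately removes everything else that might act on a molecule, so failure under those conditions can overstate what has to be provided in a cell.

Your gel would show that dead Cas12j-2 can't process the transcript by itself. It would not show that the transcript can't direct editing in HEK293T cells, and assuming so could burden a supposedly compact vector with about 140 needless bases.

A close relative gives grounds for doubt. Despite the RuvC dependence of Cas12j processing in vitro, engineered, RuvC-dead Cas12j-8 edits three sites from a plain array in these cells about as efficiently as with single guides, and is reported to remain effective without a 3′ ribozyme. No mechanism has been established, so Cas12j-2 may or may not follow suit.

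Please let a cellular test decide. Build the U6 array from repeats and spacers alone, and run it against each single guide and a mixture of all three, with the same amounts of editor and total guide DNA. If added elements are unnecessary, the array should match the mixture within replicate variation. Reserve tRNAs for the case where it falls short and changes to spacer order or the 3′ end don't help.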